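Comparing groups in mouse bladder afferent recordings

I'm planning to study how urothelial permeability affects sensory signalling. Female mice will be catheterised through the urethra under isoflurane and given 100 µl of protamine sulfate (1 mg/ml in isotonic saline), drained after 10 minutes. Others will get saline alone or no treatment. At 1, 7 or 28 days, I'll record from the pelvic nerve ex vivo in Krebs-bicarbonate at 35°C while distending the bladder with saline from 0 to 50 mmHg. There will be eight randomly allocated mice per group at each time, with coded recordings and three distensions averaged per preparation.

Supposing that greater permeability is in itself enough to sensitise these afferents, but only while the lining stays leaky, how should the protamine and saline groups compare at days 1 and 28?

Let's start with what separates the groups. Both protamine and saline mice get anaesthesia, a catheter and the same instillation, so we are comparing the addition of protamine. Could catheter injury fail to cancel? If saline instillation made the lining as leaky as protamine does, both groups would be sensitised and the gap would vanish. But a catheter causes mostly local abrasion, while protamine acts across the luminal surface. We would need extensive damage to erase that contrast, which is unlikely with gentle technique, and the untreated mice will show how much the procedure contributes.

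Next we need the leak to be present at the first time point and gone at the last. Protamine disrupts the umbrella cell barrier within minutes, and repair generally takes several days. At day 1 we should have partial recovery at most, whereas 28 days is ample after one brief, mild exposure. Lasting leakiness would require continuing injury, and nothing here supplies it. A resistance or tracer measurement would confirm that timing.

We might also worry that filling with saline removes the urinary solutes that would cross a leaky lining. That would matter if sensitisation needed urine to be present during the recording. However, the day 1 tissue has just spent a day exposed to urine, changes in excitability can outlast dissection, and we are supposing that permeability itself is sufficient. Saline filling might reduce the difference, but gives us little reason to expect it to disappear.

So at day 1 we expect greater afferent firing in the protamine group than in the saline group at matched pressures, possibly with a lower activation threshold. At day 28, with the barrier restored, we expect their pressure–response curves to be essentially the same. Comparing each protamine group with its own time-matched saline group, as planned, tests that prediction properly.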